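Dear colleague,

Five minutes of rest between shocks sounds ample for a fly. Yet when you raise the voltage stepwise to find its seizure threshold, the early, weak shocks can apparently suppress later seizures, possibly by depleting synaptic vesicles. A susceptible fly then looks resistant.

Similarly, people repeating a stressful mock interview weeks later may no longer brood afterwards, perhaps because the novelty has gone, although their hearts still race. In both cases, earlier exposure mutes the very response being measured. That brings me to your project.

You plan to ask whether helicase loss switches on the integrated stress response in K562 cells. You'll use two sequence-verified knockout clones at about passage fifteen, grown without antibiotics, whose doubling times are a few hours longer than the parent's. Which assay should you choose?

Your cells also come with a history. Fifteen passages without the helicase are their preliminary shocks, and, as with the volunteers, some signs may subside while others persist. You could mistake adapted cells for unstressed ones. Unfortunately, while one can recruit fresh flies or people, a stable knockout offers no fresh cells, so you must change the readout.

Phospho-eIF2α, CHOP and ATF4 target transcripts can all appear normal during mild, prolonged activation, and thapsigargin vouches for them only under heavy stress. The little evidence we have favours measuring ATF4 translation. Introduce a red reporter carrying ATF4's two upstream open reading frames, normalized to GFP from its own copy of the promoter. Run at least 5,000 cells per sample through the cytometer on four separate days. Believe a raised red/GFP ratio when both clones show it, and when both ISRIB, a pathway inhibitor (500 nM, 24 hours), and putting the helicase back lower it toward the parent's.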